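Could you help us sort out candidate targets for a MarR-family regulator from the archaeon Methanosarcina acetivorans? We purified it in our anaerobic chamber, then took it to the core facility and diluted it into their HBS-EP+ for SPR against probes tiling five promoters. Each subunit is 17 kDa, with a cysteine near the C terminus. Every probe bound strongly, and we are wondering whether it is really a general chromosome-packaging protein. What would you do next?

That cysteine left your chamber for an aerated buffer with no reductant. It could now be bridging dimers, and the extra mass of such multimers can produce strong SPR signals everywhere while hiding specific sites. This has been seen for only one repressor, so treat it as a possibility to test before proposing a packaging role.

1. Reduce an aliquot beforehand, then repeat the same injections with fresh 1 mM DTT in both diluent and running buffer. Leave salt, concentration and competitor unchanged, so that any difference reflects reduction.
2. Examine reduced, untreated and peroxide-treated samples by mass photometry for larger species that DTT eliminates.
3. If a few probes now stand out, oxidation probably concealed them. Screen with DTT at 10, 100 and 1,000 nM, include an unrelated probe, and shorten and align the hits.
4. If binding stays uniform, check electrostatic attraction, aggregation and adsorption to the chip.

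Even a clear DTT effect would not establish redox control in cells. For that, measure target transcripts after oxidant exposure and in a cysteine-to-serine mutant, confirming that the mutant still binds DNA.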